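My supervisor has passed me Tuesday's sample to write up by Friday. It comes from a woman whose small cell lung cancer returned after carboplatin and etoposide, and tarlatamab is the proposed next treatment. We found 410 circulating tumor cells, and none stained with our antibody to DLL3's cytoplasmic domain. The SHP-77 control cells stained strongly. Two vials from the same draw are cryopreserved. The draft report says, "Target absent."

Those 410 dark cells could have come about in two ways that matter here. Her tumor may make very little DLL3. Alternatively, it may splice the message so that the tail loses our epitope while the outer portion, which tarlatamab grips, survives. In that case she might respond. SHP-77 would glow either way, and another 410 cells would settle nothing. The second route rests on very little clinical evidence, but I can look for it in her own cells.

I will thaw one vial and stain it, without permeabilization, using a validated antibody to the extracellular domain. From the other I will make cDNA, amplify across the tail-encoding region, and sequence the products alongside those from SHP-77. Measuring total DLL3 RNA would not tell me which form she makes.

If the surface stains and the tail is spliced differently, our negative was probably false. If the surface is also dark and RNA is scant, low expression in these cells is the better reading.

For now I am changing the draft to "cytoplasmic epitope not detected; extracellular domain untested". I will add that this result alone should not rule out tarlatamab.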